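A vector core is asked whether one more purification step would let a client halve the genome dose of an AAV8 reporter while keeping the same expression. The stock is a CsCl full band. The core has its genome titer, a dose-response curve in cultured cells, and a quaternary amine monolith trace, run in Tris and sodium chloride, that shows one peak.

Density cannot distinguish normal full capsids from those exposing their VP1 N-terminus, and without magnesium their elution largely overlaps. The measured activity therefore averages both.

Let exposed particles carry a fraction f of genomes at relative potency r. Additive activity gives (1 − f) + fr, so removing them multiplies potency by 1/[1 − f(1 − r)].

To obtain f, resolve them as a late peak with 10 mM MgCl₂ in both buffers and titer the fractions. Measure r at matched doses, since evidence for reduced potency is limited. Halving the dose requires f(1 − r) ≥ 0.5, which a late fraction near one sixth cannot deliver.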